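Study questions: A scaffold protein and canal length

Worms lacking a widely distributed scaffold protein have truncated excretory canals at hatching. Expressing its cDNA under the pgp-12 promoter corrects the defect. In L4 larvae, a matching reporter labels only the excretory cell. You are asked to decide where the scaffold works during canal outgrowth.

1. Most people would first infer cell autonomy from the rescue. Why is that premature?

Outgrowth begins long before L4, and pgp-12, like glt-3, drives expression in additional tissues in embryos. Autonomy is plausible but unproven.

2. What would make it convincing?

Inspect the reporter in whole embryos during outgrowth, then rescue with the cleaner T28H11.8 promoter or deplete the scaffold specifically in that cell.

3. What precautions does ZF1-mediated depletion need?

Endogenous ZIF-1 degrades tagged proteins in early somatic cells. Include tag-only, no-driver animals, and choose zif-1(gk117) if the scaffold is required then.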